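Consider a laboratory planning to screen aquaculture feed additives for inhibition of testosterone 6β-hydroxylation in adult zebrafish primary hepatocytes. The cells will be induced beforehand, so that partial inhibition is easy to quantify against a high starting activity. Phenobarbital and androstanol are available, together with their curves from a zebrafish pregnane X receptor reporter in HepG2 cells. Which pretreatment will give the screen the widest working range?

Reporter curves arise when an introduced receptor switches on an artificial gene in a host cell. The screen's range depends instead on the hepatocyte's own enzymes. For these compounds, the two systems agree roughly on effective concentrations but disagree on maxima. Choosing androstanol for its larger reporter response sacrifices about half the activity available with phenobarbital.

Titrate both in hepatocytes for 48 hours, with vehicle and viability controls, extending phenobarbital to about 3 mM and androstanol to about 200 μM. Pretreat the screening plates with whichever condition gives the most hydroxylation in healthy cells.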